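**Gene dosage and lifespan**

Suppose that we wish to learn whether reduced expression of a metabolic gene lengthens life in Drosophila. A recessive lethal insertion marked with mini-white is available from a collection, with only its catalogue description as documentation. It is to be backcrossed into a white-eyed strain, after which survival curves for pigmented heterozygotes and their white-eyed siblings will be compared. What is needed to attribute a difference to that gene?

The pigmented flies must actually carry the allele. Backcrossing can separate out a second, darker-eyed insertion, as is known from one stock, so favouring red eyes can lose the intended one. Both may be homozygous lethal, and the wrong line can even have elevated target mRNA. Its survival curve would then be misread as an effect of reduced dosage.

Propagate each shade separately, presuming none correct. Test individual flies by PCR with one primer in the transposon and another in the adjoining gene. Begin lifespan measurements only with a line that yields this junction product.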